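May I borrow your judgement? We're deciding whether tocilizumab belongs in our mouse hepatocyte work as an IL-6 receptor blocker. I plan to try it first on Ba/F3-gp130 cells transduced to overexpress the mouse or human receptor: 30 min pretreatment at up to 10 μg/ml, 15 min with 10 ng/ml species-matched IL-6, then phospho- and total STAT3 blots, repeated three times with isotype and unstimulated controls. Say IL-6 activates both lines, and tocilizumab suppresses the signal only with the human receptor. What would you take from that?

Tocilizumab binds the IL-6 receptor alpha chain and stops IL-6 docking there, so gp130 is never engaged and STAT3 stays unphosphorylated. It was raised against the human receptor, and whether it works in another species depends on how well its epitope is conserved. Your two lines share a background and signalling machinery, so they test that quite directly.

I do wonder about the overexpression, since surplus receptor can make a blocker look weaker than it would on normal cells. To explain your result, though, the mouse line would need enough receptor to mop up the antibody or leave plenty unoccupied. At 10 μg/ml you have roughly 70 nM antibody, given a head start, against about 0.5 nM IL-6. Even a generous 100,000 receptors per cell at a million cells per ml comes to only about 0.2 nM. Besides, the human line overexpresses its receptor too, and it is inhibited. Expression level could shift the half-maximal dose, but it is not a credible reason for clear suppression in one line and none in the other.

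So I would conclude that tocilizumab blocks the human receptor and does not functionally block the mouse one. The human line shows that the antibody is active, and the IL-6 response shows that the mouse receptor works. Leave it out of your mouse hepatocyte experiments, and use an antibody against the mouse receptor, such as MR16-1 or 15A7.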